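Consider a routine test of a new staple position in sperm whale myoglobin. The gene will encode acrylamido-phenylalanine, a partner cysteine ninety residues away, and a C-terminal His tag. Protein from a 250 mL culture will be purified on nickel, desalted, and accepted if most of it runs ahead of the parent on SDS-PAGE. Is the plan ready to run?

The test treats purification as neutral, although the material being purified can form new bonds. Such material may react with its neighbours before it closes internally, so its history matters.

Here that history includes the tag and nickel step, which can leave myoglobin partly dimeric and oligomeric even with a well-chosen staple. The mechanism is not known. The fast band would be depleted, and a good position could fail.

The plan therefore needs a tag-free gene. Load the lysate onto SP Sepharose in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and raise the salt gradually to 500 mM. Pool and concentrate the full-length fractions, then allow a night near pH 8.5 for further closure before applying the gel criterion.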